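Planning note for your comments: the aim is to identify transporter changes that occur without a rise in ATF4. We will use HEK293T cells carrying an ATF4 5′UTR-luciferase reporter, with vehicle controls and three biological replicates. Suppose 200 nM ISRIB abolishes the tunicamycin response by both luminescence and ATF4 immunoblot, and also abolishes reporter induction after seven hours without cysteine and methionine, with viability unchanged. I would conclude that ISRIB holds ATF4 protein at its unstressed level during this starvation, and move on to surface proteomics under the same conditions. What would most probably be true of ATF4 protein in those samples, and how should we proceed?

The tunicamycin result shows that the ISRIB is active and that reporter and protein agree during ER stress. Under starvation, however, only luminescence was measured, so the conclusion depends on whether the reporter could stay flat while endogenous ATF4 rises.

Cell death is excluded by the unchanged viability. A shortage of methionine could restrict luciferase synthesis, but starvation alone induced the reporter, so translation evidently continues. ISRIB does lose effectiveness when eIF2α phosphorylation is very high, although the loss of induction suggests that it is working on the process this construct measures.

The larger gap is what the construct omits. It reports initiation through the ATF4 leader, whereas ATF4 abundance also depends on transcription of the native gene and on turnover of a very short-lived protein. Amino acid deprivation can raise ATF4 mRNA, and seven hours is ample for that, or for slower degradation, to increase the protein without affecting luciferase. Methionine withdrawal also differs from tunicamycin in lowering S-adenosylmethionine and potentially limiting charged initiator tRNA, neither of which is corrected by activating eIF2B. The agreement seen with tunicamycin therefore cannot be assumed to carry over.

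ATF4 protein is more likely than not to remain above its unstressed level in the starved, ISRIB-treated samples, perhaps with partial blunting, though the mechanism is uncertain. Since ATF4 drives transporters such as SLC7A11, even a residual rise could produce the very changes that would be labelled independent of it.

Before the proteomics, immunoblot endogenous ATF4 in fed and starved cells, with and without ISRIB, at an intermediate time and at seven hours. If it stays at baseline with ISRIB, proceed. If it rises, as expected, run the surface comparison in ATF4 knockout and matched control cells instead.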